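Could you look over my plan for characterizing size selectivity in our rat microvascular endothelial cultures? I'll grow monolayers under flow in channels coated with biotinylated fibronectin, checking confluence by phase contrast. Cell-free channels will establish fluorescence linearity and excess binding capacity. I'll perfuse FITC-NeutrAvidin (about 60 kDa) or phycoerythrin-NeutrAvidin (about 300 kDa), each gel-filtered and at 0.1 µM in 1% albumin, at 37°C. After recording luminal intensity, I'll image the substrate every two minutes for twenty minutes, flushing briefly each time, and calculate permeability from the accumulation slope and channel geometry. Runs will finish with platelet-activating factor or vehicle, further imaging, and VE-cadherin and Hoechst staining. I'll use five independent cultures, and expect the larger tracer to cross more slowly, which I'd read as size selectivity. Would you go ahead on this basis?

Picture a monolayer whose only leaks are holes far wider than either tracer, and let's ask what we would measure. Both proteins would diffuse through without sieving, but the larger would still arrive more slowly. For compact proteins, diffusion scales roughly with the inverse cube root of mass, so a fivefold mass difference gives a rough 1.7-fold difference in permeability. The expected result could therefore appear in a damaged layer with no size-restricting junctions at all. Phase contrast and VE-cadherin staining could easily miss the few gaps needed.

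Could the measurement itself mislead us? Phycoerythrin is much brighter than FITC, but referencing each slope to its own luminal intensity largely cancels that. Gel filtration removes free dye and aggregates, and flushing removes unbound luminal signal. Saturation of the biotin would flatten accumulation, but we check capacity beforehand, and local saturation or serious bleaching should show as curvature in the time course. NeutrAvidin's low nonspecific binding, helped by albumin, makes sticking to cells a modest concern.

Do the existing controls supply the missing comparison? The cell-free channels establish linearity and capacity, but capture there depends on flow as well as diffusion, so their ratio is not simply the free-diffusion ratio. Platelet-activating factor is more helpful, because opening large gaps should reduce any true sieving. However, increased leakage alone shows only that the cells respond, and we still need to know what ratio an unselective pathway would give.

I would go ahead with one change, to the analysis. We should divide each permeability by that tracer's free diffusion coefficient at 37°C, obtained from its hydrodynamic radius on the calibrated gel-filtration column, and claim selectivity only if the larger tracer remains clearly lower. A raw ratio near the diffusion ratio would leave selectivity unproven. I am confident that slower crossing alone risks a false claim, while the experiment itself should give us the data needed to decide.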